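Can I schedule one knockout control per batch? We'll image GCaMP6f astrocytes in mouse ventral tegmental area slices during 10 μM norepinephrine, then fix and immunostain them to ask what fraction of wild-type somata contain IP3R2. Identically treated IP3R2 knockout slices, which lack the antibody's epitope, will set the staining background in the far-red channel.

A knockout used as a zero always makes me ask whether related proteins could supply the thing being measured. For calcium in this region, they probably can. Most knockout somata may still give a lasting rise, about a third as high as wild-type oscillations. Labs also get conflicting wild-type results, so any calcium comparison means confirming your own wild-type responses and then examining size and shape.

Your zero, however, is for antibody binding. The knockout lacks the epitope however much calcium it releases, and GCaMP fluorescence falls outside your far-red channel. A lively norepinephrine response would leave it just as good a control.

Go ahead with a knockout slice in each staining batch, image it at the wild-type settings, and score positive somata against that background.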